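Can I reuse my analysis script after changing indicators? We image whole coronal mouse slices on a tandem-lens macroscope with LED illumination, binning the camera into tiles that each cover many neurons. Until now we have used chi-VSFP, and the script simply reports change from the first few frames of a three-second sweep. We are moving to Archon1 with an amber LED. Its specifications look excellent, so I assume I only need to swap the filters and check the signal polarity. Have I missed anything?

Yes, you need to measure the baseline again, because it may get considerably worse. Those specifications come from single neurons under powerful red laser light. An amber LED drives Archon1 weakly, and each tile sums the indicator with everything else that fluoresces. Where chi-VSFP might lose around one percent over your sweep, budget for several percent with Archon1, along with a dimmer image. Your script would count all of that as a voltage change. Bleaching of tissue autofluorescence is a plausible cause, though it has not been demonstrated.

Here is what I would add.

1. Acquire blanks in every field, meaning sweeps with the same LED power and timing but with the stimulator off. This is the essential change.
2. Before any filtering, get each tile's percentage loss as 100 × (F_start − F_end) / F_start. Save the starting counts and the counts lost as well, so you can tell a small denominator from a greater loss of light.
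3. Run an unlabeled slice through both the old and new filter sets. That estimates how much brightness and decay the background supplies.
4. Have the script subtract the blank from the stimulus trace, then divide by resting fluorescence. You can also subtract an exponential fitted to response-free frames. If so, mask well beyond the peak, since population responses decay with a time constant of around 150 ms, or around 300 ms should you ever use ArcLightD.
5. Hold back an independent blank and process it identically. It should be level, and any slow wave no bigger than its leftover wobble is suspect.

Assess response amplitude as a separate question, because Archon1 may well win there even with drift larger than its signal. Also, the evidence behind this ranking is sparse, and expression and excitation could alter it. An afternoon of blanks will tell you how your macroscope behaves.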